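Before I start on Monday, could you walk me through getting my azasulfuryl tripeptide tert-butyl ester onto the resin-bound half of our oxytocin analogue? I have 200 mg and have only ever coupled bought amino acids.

You'll need to remove the tert-butyl ester, then couple the acid much as usual, with less excess and more time. I'm assuming an Fmoc block. TFA also removes Boc, trityl and side-chain tert-butyl groups, so any of those would need reprotection or a selective method.

If the central residue has a side chain, go ahead. If it's azasulfurylglycine, the activated block can break apart and attach only its N-terminal residue, so first protect the sulfonyl-bound hydrazide nitrogen with Fmoc-OSu. To alkylate there later, you'll also need Alloc on the N-terminus.

1. Try 10 mg first. Stir in 1:1 TFA/dichloromethane for one to two hours, following by LC-MS.
2. Evaporate, coevaporate three times with toluene and dry overnight under vacuum, since residual TFA can cap your chain.
3. Size the resin for 1.5 equivalents of block. At a molecular weight near 700, half your stock covers about 0.09 mmol, leaving a second attempt.
4. Swell the resin in DMF, remove its Fmoc and wash well.
5. Add the acid with 1.5 equivalents each of DIC and Oxyma in minimal DMF, around 0.1 M, and shake overnight. Avoiding base limits epimerisation.
6. Save the drained solution, run a Kaiser test and cleave a few beads for LC-MS. If starting peptide remains, recouple with 0.5 to 1 equivalent before capping.

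Take the pilot all the way through cleavage. Commit the rest only once you see the right mass, as a negative Kaiser test alone won't establish that.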